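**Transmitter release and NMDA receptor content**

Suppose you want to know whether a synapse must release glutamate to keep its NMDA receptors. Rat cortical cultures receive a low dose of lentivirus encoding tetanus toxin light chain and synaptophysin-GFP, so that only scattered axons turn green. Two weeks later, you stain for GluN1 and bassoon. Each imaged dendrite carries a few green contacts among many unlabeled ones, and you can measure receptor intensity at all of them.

A terminal can lose its VAMP2 without showing any GFP, because the toxin is an enzyme and works at expression levels too low to reveal the reporter. Many unlabeled contacts may therefore be silent, however strict the GFP cutoff. If they make up a fraction f of your controls, you will see roughly (1 − f) times the true difference.

Take the controls from cultures that contain no toxin. Infect sister coverslips on the same day with either the toxin virus or a matched synaptophysin-GFP virus, at similarly sparse levels. In both groups, measure GluN1 only opposite clearly green terminals, on cells with no somatic or dendritic GFP. Selecting green terminals on both sides balances any viral preference for certain neurons. Analyze coverslips as the treated units, blocked by preparation.

Confirm silencing with an antibody to uncleaved VAMP2 and with evoked FM dye loading. Examine unlabeled terminals too, since the evidence for hidden silencing is qualitative and narrow. Finally, compare overall activity, because differences between separate cultures need not be synapse-specific.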